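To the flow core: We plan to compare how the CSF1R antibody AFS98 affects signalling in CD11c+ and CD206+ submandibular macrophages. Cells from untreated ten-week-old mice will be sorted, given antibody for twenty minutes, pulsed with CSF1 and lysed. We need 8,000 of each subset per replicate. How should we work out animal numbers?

Two populations facing one inhibitor can make yields hard to predict, because they may survive it unequally. After dosing in vivo, this gland's CD11c+ cells fall markedly, while CD206+ results vary between labs, so anyone injecting the antibody should check their own regimen. But blockade can only change a sort's yield if it comes before the sort, and your cells first meet antibody in the tube.

Use ordinary yields from untreated mice of that age, with no allowance for depletion. If a mouse gives 30,000 CD11c+ and 3,000 CD206+ cells, the latter set the number. With the usual safety factor, 8,000 × 1.5 ÷ 3,000 comes to four mice per replicate.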